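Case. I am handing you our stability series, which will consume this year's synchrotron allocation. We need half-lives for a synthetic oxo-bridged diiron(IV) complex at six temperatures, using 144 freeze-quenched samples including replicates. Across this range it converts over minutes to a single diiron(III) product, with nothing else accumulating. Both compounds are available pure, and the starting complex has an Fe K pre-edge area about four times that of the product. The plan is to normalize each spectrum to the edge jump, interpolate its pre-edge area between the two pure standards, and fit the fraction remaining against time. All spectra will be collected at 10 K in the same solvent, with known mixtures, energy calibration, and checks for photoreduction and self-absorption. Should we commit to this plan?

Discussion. With a year's beamtime at stake, let me trace what one aliquot actually reports. It reacts at its set temperature, is frozen at a known time, and then contains some starting complex and some product. Conversion takes minutes, so the brief quench adds little timing error, and thermal decay should effectively stop under cryogenic conditions. A mixed-valent intermediate would spoil a two-standard analysis, but you have established that nothing else accumulates.

In the beam, every iron atom contributes, and both compounds contain two. Dividing by the edge jump removes differences in concentration and path length, leaving an average of the two pure spectra weighted by mole fraction. My main question is whether the pre-edge area keeps that linearity. Its intensity depends on site symmetry and bonding, so it is not a linear measure of oxidation state across different compounds. Here, though, no molecule has an in-between geometry. We are counting two fixed species whose absorptions add, so if the product has an area of one and the starting complex four, a half-converted sample gives two and a half.

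Extracting that area could still introduce curvature, because the rising edge beneath it shifts on reduction and can affect the background fit. Your known mixtures test exactly that. Solvent binding or temperature could make the standards differ from the samples, but everything is measured in the same solvent at 10 K. The beam could reduce iron(IV) and mimic decay, or self-absorption could inflate the pre-edge relative to the jump, and you already check for both.

That leaves the fit. Twenty-four samples per temperature allows, say, eight times in triplicate, and a fourfold contrast should define a decay well. The product's own pre-edge will not masquerade as surviving starting material, because the interpolation sets it to zero remaining. The time courses will also show whether a single exponential is appropriate.

None of these objections holds up against your design, and I am confident the areas will measure the fraction remaining. I would commit the allocation to the plan as written.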